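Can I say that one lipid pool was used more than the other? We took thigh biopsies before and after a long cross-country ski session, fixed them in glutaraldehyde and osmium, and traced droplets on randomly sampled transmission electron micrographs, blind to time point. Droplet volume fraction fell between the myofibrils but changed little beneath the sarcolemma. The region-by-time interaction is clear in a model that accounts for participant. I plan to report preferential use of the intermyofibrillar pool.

Yes, report it that way. Regional claims need a second method when they rest on Oil Red O fluorescence, which shifts signal towards the fibre edge and can make a widespread loss look peripheral. You traced droplets directly on electron micrographs, so that dye bias cannot have produced your pattern, and no restaining is needed. You also tested the difference between regions directly. Give each pool's change with its confidence interval, present the interaction, and describe the result as preferential net depletion of intermyofibrillar lipid under your exercise conditions.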